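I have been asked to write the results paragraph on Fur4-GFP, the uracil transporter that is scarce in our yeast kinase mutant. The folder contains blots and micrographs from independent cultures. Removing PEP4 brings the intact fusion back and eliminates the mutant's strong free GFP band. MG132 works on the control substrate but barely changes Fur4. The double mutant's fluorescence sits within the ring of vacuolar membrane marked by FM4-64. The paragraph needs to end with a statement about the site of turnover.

My first thought is vacuolar degradation, so let me consider what would make that wrong. Cells lacking Pep4 may have altered amino acid pools and TORC1 activity, which could spare a protein that never goes near a vacuolar protease. That mechanism is only a proposal, but I would take it seriously for a soluble protein that came back in the cytoplasm and never released GFP.

The micrographs answer the question. My recovered protein is inside the vacuolar membrane, exactly where an endocytosed transporter should pile up when it cannot be digested. The blot agrees, because the protease-resistant tag is cut free only when Pep4 is present. I have no reason to start a phosphorylation project to establish the site.

I will put the images beside the blot, plot luminal and cytoplasmic intensity separately, and report free GFP as a fraction of free plus full-length signal. My closing sentence will be: "The kinase mutant loses Fur4-GFP through vacuolar degradation, as shown by luminal accumulation in the absence of Pep4 and by Pep4-dependent release of GFP."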